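A biochemist naturally assumes that when a fluorescent probe tumbles more slowly in cell extract, it has bound its target. Yet DNA and RNA left in the extract give the same signal, probably by making the liquid more viscous. An extract rich in them seems rich in target.

A psychologist may similarly count choices of the poorer option as exploration. After the rewards are swapped, however, the poorer option is the old favourite, and creatures of habit score as adventurous. In both cases, an unmeasured trait collects credit under another name.

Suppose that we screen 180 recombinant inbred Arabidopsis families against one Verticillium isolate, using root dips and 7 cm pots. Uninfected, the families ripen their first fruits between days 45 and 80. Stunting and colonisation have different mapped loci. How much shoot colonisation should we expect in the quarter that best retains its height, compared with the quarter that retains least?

The groups being compared can differ in more than their response to disease, and a sorting score will pick up that difference too. Development time stands where nucleic acid and habit stood. Its direction has to be known from this system: slow families tend to lose more height while admitting less fungus to their shoots. Expect the best-looking quarter to be somewhat more colonised, so calling it resistant would mislead.

Different loci do not guarantee uncorrelated traits. The correlation here is around +0.3, probably largely through development. Unlike nucleic acid, timing cannot be digested away, so it must be measured.

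1. Record days to maturity, D, in mock plants, because infection hastens slow families more.
2. Calculate H as mean inoculated height over mean mock height.
3. Score colonisation, C, at each family's first fruit maturity.
4. Predict r(H,C) as r(H,D) × r(C,D), and compare it with the observed value, separately for each season.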